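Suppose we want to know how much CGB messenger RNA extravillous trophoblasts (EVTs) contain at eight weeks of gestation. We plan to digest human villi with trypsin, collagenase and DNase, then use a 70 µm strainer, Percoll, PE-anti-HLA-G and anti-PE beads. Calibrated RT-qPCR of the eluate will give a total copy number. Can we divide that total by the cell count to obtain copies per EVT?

That division assumes that every copy came from an EVT. However, this preparation can also recover CGB-rich fragments of syncytiotrophoblast, so the total has two terms.

Let the eluate contain N objects, of which a fraction p are fragments. If an EVT carries e copies and a fragment carries s, then, neglecting other cells,

T = N(1 − p)e + Nps.

The proposed estimate is therefore

T/N = e + p(s − e).

The fragments supply half the signal when ps = (1 − p)e, or when p = e/(e + s). The richer they are in CGB, the fewer it takes. Even if e were zero, we would report ps copies per EVT. Repeating the qPCR cannot reveal this, so we need separate observations of p and e.

**Estimate p before lysis.** Stain an aliquot with Hoechst and classify the objects. Fragments in the digest span about 25–80 µm and hold 5–15 nuclei. EVTs are smaller and mononucleated, and clumps of them show separate cell borders.

**Choose how many to count.** The chance of missing fragments in n objects is (1 − p)^n. Setting this to 0.05 gives an upper limit near 3/n. A count of 600 with no fragments thus puts p below about 0.5%, although a very large s still calls for caution.

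**Estimate e directly if fragments appear.** Pick a known number of small mononucleated cells by pipette under a microscope, confirm high HLA-G and MMP2, and measure CGB per cell. Compare this with T/N.

**Reduce p if the values differ materially.** Picking is workable for small samples, but its completeness, cell loss and bulk practicality aren't established. If fragments are too numerous, first try a strainer of about 20 µm, then recount to measure removal and EVT loss.

When whole eluate clearly exceeds the picked cells, use the picked-cell value as the estimate of EVT expression.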